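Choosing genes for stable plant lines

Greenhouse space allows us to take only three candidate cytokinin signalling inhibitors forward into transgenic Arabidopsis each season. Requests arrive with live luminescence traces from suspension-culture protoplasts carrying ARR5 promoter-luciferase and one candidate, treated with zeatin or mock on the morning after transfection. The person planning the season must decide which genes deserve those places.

The usual approach ranks these traces directly, but with so little induction it may rank noise. Obtain better measurements first.

1. Retransfect with ARR2 included, using 1 µg per 200,000 protoplasts, because the reporter alone responds too weakly.
2. Start recording at hour six, because overnight luciferase build-up hides most induction. Treat at hour seven and read for ten hours.
3. Subtract mock from zeatin curve areas to isolate the hormone response, S. Shortlist by 1 − S(ARR2 plus candidate)/S(ARR2).
4. Titrate ARR22 before rejecting weak candidates, since sensitivity to partial inhibition is uncertain.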